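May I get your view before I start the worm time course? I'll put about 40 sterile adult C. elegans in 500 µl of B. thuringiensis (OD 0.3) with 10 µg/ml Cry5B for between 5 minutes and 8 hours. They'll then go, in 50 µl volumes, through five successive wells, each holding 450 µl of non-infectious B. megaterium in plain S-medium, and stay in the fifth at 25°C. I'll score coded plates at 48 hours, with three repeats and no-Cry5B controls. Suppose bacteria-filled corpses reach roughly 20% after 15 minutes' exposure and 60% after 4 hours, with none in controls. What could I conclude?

Washing by serial dilution works best for soluble, non-replicating substances that mix evenly and stay outside the animal. This mixture contains living bacteria and a protein that binds the gut, so the question is whether the transfers really end the exposure.

Five tenfold steps give a 100,000-fold dilution. Cry5B falls to about 0.1 ng/ml, and even a hundredfold worse wash, from aggregates settling with the worms, would leave only a thousandth of the starting dose. Taking OD 0.3 as roughly ten to a hundred million cells per ml, some 50 to 500 free B. thuringiensis cells would reach the last well.

Unlike a chemical, those cells could multiply and prolong the exposure. However, plain S-medium offers little to grow on, B. megaterium vastly outnumbers them, and the controls show that B. thuringiensis without toxin does not produce these corpses. Early corpses could release more bacteria, but would not replenish Cry5B. External carryover should also be similar at every time point, so it explains the rise from 20% to 60% poorly.

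Bacteria and toxin already in the gut will escape dilution, but acquiring them is part of what the timed exposure measures. This only means that the clock records time in the mixture, while damage and invasion may continue afterwards. The transfers add a few minutes of rapidly weakening exposure, which matters at 5 minutes but barely affects the comparison with 4 hours.

The result would support the conclusion that about 15 minutes with B. thuringiensis and Cry5B commits roughly a fifth of the worms to death with bacterial colonisation by 48 hours, and that 4 hours commits most of them. The outcome requires Cry5B under these conditions, but not continued exposure to the original mixture, and sterility excludes internal hatching. It would not show when invasion or death occurs within those 48 hours.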